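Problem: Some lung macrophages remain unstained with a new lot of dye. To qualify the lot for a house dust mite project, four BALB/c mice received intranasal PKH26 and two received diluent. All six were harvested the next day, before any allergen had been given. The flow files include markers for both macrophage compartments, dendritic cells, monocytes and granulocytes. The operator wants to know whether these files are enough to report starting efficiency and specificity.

The usual approach is to check specificity just after labeling, and its flaw is that it cannot reveal later transfer. During allergen challenges, dendritic cells can briefly acquire PKH26, possibly by engulfing labeled macrophages. These mice were harvested before any allergen, however, and the question concerns only the starting state. The ordinary check is sufficient.

Set the positive threshold for each population from the diluent mice. Separate dendritic cells from macrophages using CD64 and MerTK, or low CD68, before viewing the dye channel. For each gate, report the labeled count and the labeled fraction, which is positive cells divided by all cells in that gate.

Accept the lot if most macrophages are clearly labeled and the other populations sit near background. Roughly a fifth of macrophages may remain unstained after a good instillation. Signal in the interstitial gate is also no reason to reject the lot, although Siglec-F staining helps show whether alveolar cells have strayed into it. Record the efficiency of each compartment separately. This report needs no additional mice.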